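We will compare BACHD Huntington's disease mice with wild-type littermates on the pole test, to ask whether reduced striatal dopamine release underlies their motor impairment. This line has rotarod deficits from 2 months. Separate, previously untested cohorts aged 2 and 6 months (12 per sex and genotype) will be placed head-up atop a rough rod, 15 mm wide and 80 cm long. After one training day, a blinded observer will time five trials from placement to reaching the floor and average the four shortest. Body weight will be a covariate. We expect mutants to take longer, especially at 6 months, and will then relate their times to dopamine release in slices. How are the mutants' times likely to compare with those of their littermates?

The clock records how long a mouse takes to get from the top of the rod to the floor, so I need to consider every way it could get there. It can turn and climb down under control, in which case slow initiation and poor coordination add seconds. It can also shuffle sideways, slide or drop, in which case impairment removes seconds.

Which route will these mutants take? Their rotarod deficit suggests impairment at both ages, but it means that they fall off sooner, which need not mean that they move slowly. BACHD mice also become substantially heavier than their littermates, mostly through fat, and the gap should be larger at 6 months. Descending 80 cm on a 15 mm rod requires sustained braking, and extra fat adds load without adding grip. The rough surface helps, but I can't assume it will hold a heavy, poorly coordinated mouse all the way down.

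Hesitation at the top could pull the other way, since this line can be hypoactive and anxious. However, a training day should reduce that, and averaging the four shortest trials discards the longest hesitation while keeping any slides. Nothing in the stated scoring requires a completed turn or a controlled descent.

Do the safeguards deal with this? Separate cohorts remove practice effects between ages, and blinding removes observer bias, but an accurately timed slide still looks like good performance. The weight covariate cannot distinguish sliding from climbing, and weight is itself entangled with genotype. A correlation with dopamine release could therefore vanish or reverse, even if low release does impair movement.

I therefore expect the mutants' times to be similar to or shorter than their littermates', with shorter times most plausible at 6 months, although the amount of slipping remains unmeasured, and some labs find faster times in impaired mice while others do not. I would run the test with two changes. I would film all five trials, scoring slides, falls and failed turns as failures, and I would time turning and controlled descent separately. Those are the measures I would relate to dopamine release.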